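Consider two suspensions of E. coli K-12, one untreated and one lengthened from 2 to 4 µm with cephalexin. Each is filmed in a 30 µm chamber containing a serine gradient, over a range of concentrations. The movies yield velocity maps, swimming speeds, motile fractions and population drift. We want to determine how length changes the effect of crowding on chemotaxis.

The natural first move is to normalize each series to its dilute limit and attribute the remaining difference to shape. To see what this assumes, write drift as u = m v₀²χ, with motile fraction m and speed v₀ measured at each volume fraction φ.

Schematically, χ = χ₀(L)F(φ, L, s), where L is length, s is stickiness, and F approaches one as encounters become rare. Normalizing removes χ₀ but leaves s. Because cephalexin can strongly increase Antigen 43 aggregation, the two curves may differ in both L and s. Dilute swimming cannot reveal this, and the dependence on s is unknown.

We must therefore make adhesion negligible. Test for clumps at maximum density and duration. If Antigen 43 produces them, use Δflu at both lengths, requiring parental flow and chemotaxis without treatment, and normal, dispersed swimming with it.

Now u/(m v₀²), divided by its dilute value, isolates F(φ, L). Plot it against the normalized flow spectrum's peak height above the dilute baseline. Collapse onto one curve suggests that length acts through flow. On limited evidence, expect weaker flow from the longer cells.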